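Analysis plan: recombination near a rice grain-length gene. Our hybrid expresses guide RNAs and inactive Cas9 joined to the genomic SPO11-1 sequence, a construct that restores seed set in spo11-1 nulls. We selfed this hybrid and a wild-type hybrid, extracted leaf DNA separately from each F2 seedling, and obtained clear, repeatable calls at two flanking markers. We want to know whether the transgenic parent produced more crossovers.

The usual analysis divides one raw rate by the other, which understates stimulation when false recombinants inflate both. That happens in short-interval pollen typing, where artifacts can equal true events and mixed parental pollen must be run alongside. Here, each genotype comes from one seedling. The construct is also sound, being genomic and able to rescue nulls, whereas cDNA fusions may be inactive. We will therefore divide recombinant chromosomes by twice the plant count and compare directly, with confidence intervals. Stimulation varies between laboratories, so we will retest any increase.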